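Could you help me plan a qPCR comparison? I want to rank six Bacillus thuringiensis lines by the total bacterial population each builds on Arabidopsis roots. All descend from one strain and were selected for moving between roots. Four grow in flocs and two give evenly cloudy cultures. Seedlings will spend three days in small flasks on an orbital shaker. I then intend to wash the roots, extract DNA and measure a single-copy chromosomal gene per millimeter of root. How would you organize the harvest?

Organize it so that you keep whatever falls off. Aggregating lines like yours can build biofilms several times thicker than the root in places, and most of that mass can shear away during lifting and washing. Because qPCR sees only what reaches the extraction tube, washed roots will probably place your floc formers too low, just as plate counts would.

Start with a floc former and an evenly growing line side by side, in replicate flasks.

1. Image the roots while they are still submerged, and record their length.
2. Sample the culture liquid, avoiding shed biofilm, to measure free cells.
3. Lift each seedling into a known volume of fresh medium. Pipette any clumps that drop during lifting into that same rinse.
4. Rinse gently, with identical timing and movement, and image again. Even careful handling can strip a thick biofilm, so keep the rinse however clean it looks.
5. Estimate how much culture liquid came across, for example by weighing what a sterile seedling carries in a mock transfer. Add the volume pipetted with the clumps.
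6. Extract the root, the entire rinse and the culture sample separately. Break up aggregates before taking any subsample, confirm this under the microscope, and check that DNA recovery is comparable among sample types.
7. Calculate shed copies = rinse copies − (copies per ml of culture liquid × ml carried over).
8. Calculate the share lost = shed copies ÷ (root copies + shed copies), and compare the lines with and without the shed copies included.

If both lose little, or similar shares, washed roots are adequate. If the floc former loses a much larger share and restoring it changes the order, the harvest is biasing your comparison. In that case, the first remedy to try is to collect rinses for all six lines and rank them on (root copies + shed copies) per millimeter.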